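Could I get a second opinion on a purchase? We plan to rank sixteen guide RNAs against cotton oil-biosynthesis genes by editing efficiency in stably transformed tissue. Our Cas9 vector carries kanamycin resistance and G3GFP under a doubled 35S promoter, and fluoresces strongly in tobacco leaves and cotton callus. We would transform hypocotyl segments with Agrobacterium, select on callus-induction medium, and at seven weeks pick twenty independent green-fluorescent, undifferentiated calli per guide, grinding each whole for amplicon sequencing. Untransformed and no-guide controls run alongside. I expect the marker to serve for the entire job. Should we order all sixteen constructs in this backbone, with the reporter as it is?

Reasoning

Will the reporter still be on when you need it? Expression from 35S can vary with development or become silenced during long culture and regeneration. But this job ends in undifferentiated callus at seven weeks. The vector already fluoresces strongly in cotton callus, so I have little reason to expect failure there.

Which tissue does picking favour? Kanamycin and fluorescence both enrich for active insertions, which may also express more Cas9. That could raise the absolute editing rates. Every guide passes through the same filter, though, so the ranking should hold. Could autofluorescence let escapes through? Browning cotton tissue can glow, but the untransformed control shows what that looks like.

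Could successful edits remove calli from the pool? That would penalise the best guides. Genes chosen to alter seed oil are usually not critical for callus fed on sugar, and cotton often has redundant copies. I see no particular reason to expect that loss.

What happens at grinding? Each callus may mix edited, unedited and some untransformed cells. Grinding it whole averages those sectors, and twenty independent calli per guide spread out the insertion effects. Close guides may tie, but strong and weak ones should separate. The no-guide control shows the sequencing errors and existing variants that might pass for edits.

I think the marker is very likely to last the whole job. Order all sixteen in this backbone with the reporter unchanged.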